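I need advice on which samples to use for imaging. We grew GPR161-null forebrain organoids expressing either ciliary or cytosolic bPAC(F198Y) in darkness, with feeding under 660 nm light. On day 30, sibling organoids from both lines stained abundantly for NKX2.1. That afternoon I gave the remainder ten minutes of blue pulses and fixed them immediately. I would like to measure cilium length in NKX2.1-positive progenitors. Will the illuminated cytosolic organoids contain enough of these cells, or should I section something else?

Go ahead and section them. I would expect a shortage of ventral progenitors if a strongly expressed cyclase had been illuminated for days or weeks during patterning. Under those conditions, cytosolic bPAC can dorsalise GPR161-null tissue just as ciliary bPAC can, making either a poor source of NKX2.1-positive cells.

Your organoids received only ten minutes of light and went straight into fixative. That is enough time to raise cAMP, but far too little to change progenitor identity or clear existing NKX2.1 protein. Their composition should therefore match that of the dark siblings, and your staining already shows that those contain plenty of the cells you need. It also accounts for any dark activity during culture.

Stain sections for NKX2.1, a progenitor marker such as SOX2, and a ciliary marker. Collect confocal stacks from several progenitor zones in each organoid, and measure cilia in three dimensions with the sample labels hidden. Average the lengths within each organoid, and use organoids as your replicates. The illuminated ciliary line is equally usable for this purpose.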